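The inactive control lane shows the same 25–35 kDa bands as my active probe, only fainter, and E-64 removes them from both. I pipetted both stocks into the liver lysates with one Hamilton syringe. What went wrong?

You most likely carried active probe into the control on the syringe. Hydrophobic probes cling to the glass, plunger and needle, and liver contains enough cathepsin for a trace of covalent probe to show. Competition by E-64 indicates that the faint bands are real active-site labeling of cysteine cathepsins.

There are three possibilities, in order of likelihood:

1. The syringe contaminated the reaction or the control stock. If the needle entered the control vial after touching active probe, treat that whole stock as suspect. Make a new one from solid with fresh DMSO, and use disposable tips.

2. The control contained active probe already, through synthesis or a shared HPLC column. Look for the active probe's mass in an extracted ion chromatogram, since less than 1% can matter and is easily missed by UV. If it's there, repurify on a thoroughly washed column after a clean blank.

3. The control is weakly reactive itself. This is plausible if it retains a weakened electrophile, but unlikely if the warhead is absent. The fix is an analog with no electrophile.

One gel should sort this out. Using a new tip for every addition, compare DMSO alone, active probe, old control stock and fresh control, each with and without 30 minutes of pretreatment with 20 µM E-64. Keep the protein amount, probe concentration and labeling time as before. Add one lane of clean DMSO delivered with the Hamilton after it has held active probe and had your usual rinse.

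Bands in that last lane demonstrate carryover. If both control stocks are clean, only the original reaction was contaminated, whereas labeling by the old stock alone means you should discard it. If fresh control also labels, repurify it: an impurity's signal should fall, while intrinsic reactivity will stay the same.

Your active probe result still stands, and E-64 competition can serve as the specificity control meanwhile. From now on, keep single-use aliquots and dispense the control first.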